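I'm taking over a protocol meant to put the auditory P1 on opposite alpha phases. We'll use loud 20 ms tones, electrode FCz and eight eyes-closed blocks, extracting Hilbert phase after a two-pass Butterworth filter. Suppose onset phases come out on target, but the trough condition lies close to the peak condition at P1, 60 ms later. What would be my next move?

Two oscillations of equal frequency should keep their spacing, so either something perturbs them or something else enters the measurement. Mine has an opening for that: the second filter pass runs backward, carrying later signal into earlier samples. The reported angle then belongs to the sum of the rhythm and whatever follows it.

What follows here is the tone's evoked response. Where it agrees with alpha, the angle should barely move. Where it opposes alpha, the sum should shrink and then flip. That would look just like one badly chosen target, and I might spoil a good setting by adjusting it.

This is probably why zero-phase estimates can give some 40° of separation at P1 when causal ones give some 170°. It happens despite accurate onsets and doesn't mean the targeting failed.

I'd leave the targets alone and recompute phase with the endpoint-corrected Hilbert transform, stopping each raw window at P1 and passing 0.75 to 1.25 times the person's alpha frequency. I'd inspect the two-pass traces for an amplitude dip and phase swing. Then I'd add the average random-phase response to muted sham trials and run both pipelines, to see whether convergence appears with no reset at all.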